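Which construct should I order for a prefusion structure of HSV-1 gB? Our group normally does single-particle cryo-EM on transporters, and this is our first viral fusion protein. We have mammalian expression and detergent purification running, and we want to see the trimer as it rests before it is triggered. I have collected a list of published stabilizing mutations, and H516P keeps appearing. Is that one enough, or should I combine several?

Order the wild type. H516P is meant to block the postfusion form by breaking the central helix, but that helix is also straight in the closed prefusion trimer you want. The proline probably penalizes both, and leaves gB in an open, primed intermediate with kinked helices. Published combinations such as H516P/S392C/Q532C/N709V are primed too.

Express residues 31–904, behind a signal peptide and an N-terminal tag, in human suspension cells, and extract in DDM/CHS at pH 8. Keep the membrane-proximal region and the tethering helix near residues 90–105, since they hold the trimer shut. Expect roughly four-fifths of the particles to be closed.

If you need them all closed, add the S392C/A527C disulfide without any proline. It fastens domain II to the central helix, at the price of some distortion around residue 392.

The evidence for these proportions is limited, so subclassify your prefusion-like particles in 3D and count them. Closed trimers have straight, bundled helices and a sealed apex, while primed ones look cracked from above. Compare any mutant with wild type.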